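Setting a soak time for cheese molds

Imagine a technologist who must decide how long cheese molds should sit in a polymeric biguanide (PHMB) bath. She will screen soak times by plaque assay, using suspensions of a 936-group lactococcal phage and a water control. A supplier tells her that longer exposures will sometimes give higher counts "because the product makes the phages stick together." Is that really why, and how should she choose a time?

The supplier's explanation is possible, but it has not been demonstrated. At 3% product, a PHMB sanitizer draws concentrated, purified phages into clusters that look undamaged under the electron microscope. If ten infectious phages made a single plaque, kill would appear one log greater than it was. However, PHMB that escapes neutralization may also suppress plaques.

Whatever the cause, she should expect uneven counts, and choosing the first time with a nearly empty plate is unsafe. She should begin by adding the same amount of phage to water and to neutralized bath solution, improving neutralization until recovery is comparable. Next, she should sample at 2, 10, 20 and 30 minutes and work out a titer from each consecutive tenfold dilution.

Consistent titers support a log reduction in plaque-forming units. Titers that recover or conflict beyond the control's spread support only minimum survival, the highest well-supported value at or after the proposed soak time. She should discard times leaving clearly more than 0.01% of the control, and take the shortest consistent four-log time forward for testing on the molds.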